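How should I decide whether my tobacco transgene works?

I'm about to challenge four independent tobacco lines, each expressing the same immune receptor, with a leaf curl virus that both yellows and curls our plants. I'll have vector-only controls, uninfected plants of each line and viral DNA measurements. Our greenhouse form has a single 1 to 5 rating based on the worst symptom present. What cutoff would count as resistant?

Most people would start by requiring a 1 or 2, but curling alone could then fail a green plant with much less virus. Transgenes can split symptoms this way in Arabidopsis, and your first infection will show whether yours does in tobacco. Record yellowing and curling individually from 1 to 5. If they agree, use your form. Otherwise, keep both ratings and compare each with infected vector-only plants by Mann–Whitney test. Skip the fixed cutoff, and call the gene effective when independent lines show lower viral DNA plus a reduction in either symptom.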